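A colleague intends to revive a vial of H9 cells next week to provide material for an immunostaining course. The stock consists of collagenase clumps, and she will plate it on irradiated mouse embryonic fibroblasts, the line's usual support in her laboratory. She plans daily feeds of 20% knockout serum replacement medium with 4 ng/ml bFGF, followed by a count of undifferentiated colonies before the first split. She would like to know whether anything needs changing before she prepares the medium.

The plan is sound. The one ingredient worth a second thought is bFGF, because there is a culture system in which it reduces recovery. When pluripotent cells already growing without it on human adipose mesenchymal feeders are frozen as Accutase single cells and thawed onto those feeders, adding the factor lowers the colony count. Such cultures are best banked as single cells and revived unsupplemented.

Her feeders, however, are mouse fibroblasts. On that layer, added bFGF limits differentiation, so taking it away would endanger the very colonies she needs for the course. Sharing a cell line and a base medium with the mesenchymal system is no reason to borrow its feeding schedule.

She should have the feeder plate ready beforehand, thaw the vial quickly, wash out the cryoprotectant and plate the clumps with little pipetting. She can then feed daily and count the colonies while they are still separate, with her normal marker and karyotype checks once the culture is established. She should make up the medium with 4 ng/ml bFGF, as planned.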